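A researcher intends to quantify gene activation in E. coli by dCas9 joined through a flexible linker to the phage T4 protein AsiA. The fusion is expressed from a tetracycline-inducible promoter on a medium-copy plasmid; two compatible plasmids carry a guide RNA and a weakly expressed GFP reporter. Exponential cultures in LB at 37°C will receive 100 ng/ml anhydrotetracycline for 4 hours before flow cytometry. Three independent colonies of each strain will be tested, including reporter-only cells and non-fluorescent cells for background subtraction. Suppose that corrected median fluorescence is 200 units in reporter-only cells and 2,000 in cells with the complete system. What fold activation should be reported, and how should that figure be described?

Let's imagine our activation figure proves misleading although both controls behaved. What could they have missed? Neither contains the fusion, so neither shows what it does away from its target. AsiA binds σ70, and an overexpressed fusion could slow growth. Stable GFP would then be diluted less, and cells might enlarge, making each brighter without targeted activation.

How much could that explain? If doubling time went from 30 to 60 minutes with synthesis unchanged, we would gain roughly twofold. For tenfold, we would need near arrest or marked filamentation with GFP synthesis well maintained. Yet sequestering σ70 should also depress a typical reporter promoter, and our controls will themselves slow as they grow dense over four hours in LB. So toxicity could shift the number, but it is unlikely to create the whole effect.

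We therefore report 2,000 divided by 200, or tenfold, with no further background subtraction. We describe it as a tenfold increase in background-corrected median GFP fluorescence in the complete system over reporter-only cells, after four hours at 100 ng/ml anhydrotetracycline. That is the whole system's effect on fluorescence. To assign an exact figure to targeting itself, we would also compare against the induced fusion with a non-targeting guide.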